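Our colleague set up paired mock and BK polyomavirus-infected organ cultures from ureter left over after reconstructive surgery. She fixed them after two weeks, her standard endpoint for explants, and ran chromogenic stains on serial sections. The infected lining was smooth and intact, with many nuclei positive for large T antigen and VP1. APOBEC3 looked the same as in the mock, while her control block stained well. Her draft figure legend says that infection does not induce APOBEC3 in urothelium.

The staining is sound, but the harvest was probably about a week premature. Abundant viral protein with almost no APOBEC3 is expected at two weeks. The response becomes visible during the cytopathic stage, as infected cells are isolated and extruded, and her smooth surface suggests that this had not started. For now, the legend should say only that no increase was detected at day 14.

She should repeat with both pieces fixed near day 21, when many infected cells still remain. Several levels should be searched for inclusions, dissolving nuclei and VP1-positive cells lifting away. Double labelling would let her score infected, bordering and remote cells separately against mock, which matters because most APOBEC3 appears in bordering cells without viral antigen. Pairing APOBEC3A/B/G and APOBEC3A-specific antibodies would help narrow down the enzyme.

Three weeks is not a proven optimum, so morphology must confirm the stage. She should go later if extrusion and APOBEC3 are still missing and mocks are healthy, or earlier if little epithelium survives. A negative would convince with late foci and a working control.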